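Glance at the average cell, and you might decide that the export protein SEC23A hardly matters. Depleting it barely slows deliveries to the cell surface, except in cells making a great deal of cargo. A related protein probably copes with lighter traffic. A component's importance can stay invisible until the system is stretched.

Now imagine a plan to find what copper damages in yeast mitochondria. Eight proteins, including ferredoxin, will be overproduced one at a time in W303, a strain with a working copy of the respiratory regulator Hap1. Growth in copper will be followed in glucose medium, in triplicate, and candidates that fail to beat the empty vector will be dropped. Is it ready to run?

Those healthy mitochondria are the counterpart of the lightly loaded cells. They probably have enough slack that more of one protein makes no difference, so a real target could be crossed off. Extra ferredoxin does fail to protect W303, although it roughly halves doubling time in copper in Hap1-defective BY4741. Restoring HAP1 suppresses that benefit.

Change the host to BY4741 before starting, and try 0.6–1.1 mM copper nitrate, aiming for control cells that double in about seven hours. Resist weakening antioxidant defences too, since deleting SOD2 makes extra ferredoxin harmful. If the project is tied to W303, partly disable each candidate instead, an approach that exposes ferredoxin even there. Look for heightened sensitivity at a copper dose that normal cells barely notice.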